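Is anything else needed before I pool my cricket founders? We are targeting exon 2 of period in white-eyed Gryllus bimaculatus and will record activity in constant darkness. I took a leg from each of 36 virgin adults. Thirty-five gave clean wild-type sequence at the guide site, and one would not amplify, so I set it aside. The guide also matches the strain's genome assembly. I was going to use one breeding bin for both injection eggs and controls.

First show that every founder has two intact copies. This strain can carry a large period deletion that removes exon 2. Heterozygotes give clean wild-type sequence from their remaining copy, and your nonamplifying cricket could be a homozygote. Homozygotes resemble knockouts, with no rhythm or a weak, very long one that emerges late, so they would blur your comparison. Neither the assembly nor normal behavior clears an individual.

1. Keep both sexes unmated. Amplify exons 2 and 3, the retained exon 1, and an unlinked DNA-quality control. Repeated failure of 2 and 3 with working controls suggests a homozygous deletion.

2. Map it with amplicons along the gene, and sequence cDNA amplified from exon 1 to exon 16. Transcripts of the known allele lack exons 2–10. House affected animals separately as references.

3. Estimate carriers as 2q(1−q), where q² is the homozygote frequency, assuming autosomal inheritance and random mating. One homozygote in 36 would imply that over a quarter of the colony are carriers. Finding none would not clear it.

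4. Test each founder, which is the step that matters most. Quantitative or digital PCR of exon 2 against a single-copy autosomal reference should give about 1 for intact animals and 0.5 for carriers. Alternatively, amplify across the mapped deletion junction, or cross to a deletion homozygote and genotype n offspring. That cross misses a carrier with probability 0.5ⁿ, about 0.4% for eight.

5. Breed cleared animals in single pairs, checking offspring copy number and rhythms before pooling.

6. After editing, require two copies and two edit-carrying parents for each apparent homozygote. The deleted allele cannot be cut at exon 2 and makes an edit opposite it look homozygous.

The allele is known from one colony, and its frequency, wider distribution and heterozygous phenotype are unreported. The carrier tests follow from standard genetics, so validate them on your own animals of known genotype.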